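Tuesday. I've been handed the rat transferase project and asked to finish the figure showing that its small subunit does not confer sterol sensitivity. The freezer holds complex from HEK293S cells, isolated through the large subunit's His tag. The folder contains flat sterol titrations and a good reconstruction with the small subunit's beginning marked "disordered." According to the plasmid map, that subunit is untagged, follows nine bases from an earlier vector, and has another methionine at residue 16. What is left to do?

I notice that one fault could explain both findings. If those nine bases push initiation to residue 16, most of this complex could lack the segment that senses sterol, however well it assembled. That is only a hypothesis, but it is cheap to test. I'll rebuild the plasmid without them, preserving residue 2, and make a deliberate deletion beginning at 16. Then I'll compare both with the freezer stock for a roughly 1.7 kDa gel shift and for sterol response. If the stock tracks the deletion, I can't trust either "insensitive" or "disordered."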